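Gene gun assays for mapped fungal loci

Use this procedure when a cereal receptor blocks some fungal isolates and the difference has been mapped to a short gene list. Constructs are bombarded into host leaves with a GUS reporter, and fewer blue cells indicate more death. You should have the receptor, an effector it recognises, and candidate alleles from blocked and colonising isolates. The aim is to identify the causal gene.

1. From the first session, bombard every allele together with receptor and recognised effector. Mapping misses conserved effectors and may have located a suppressor, which shows only when there is death to prevent.
2. Also shoot each allele with receptor alone, because ordinary recognition remains possible.
3. Include receptor-only, receptor-plus-effector and receptor-free shots, keeping effector dose and total DNA constant so that counts are comparable.
4. Call suppression when only the colonising allele restores blue cells, even partly, and neither allele changes baseline counts. The allele difference ties rescue to the mapped trait.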